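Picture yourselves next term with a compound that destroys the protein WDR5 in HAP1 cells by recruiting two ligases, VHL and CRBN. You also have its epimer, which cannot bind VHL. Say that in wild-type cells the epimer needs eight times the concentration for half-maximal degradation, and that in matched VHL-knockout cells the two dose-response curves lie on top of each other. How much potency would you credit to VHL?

You would credit it with about eightfold. That reading goes wrong when the flipped stereocenter also changes how well the compound works without VHL. It happens with AB3067 in HEK293 cells, where the epimer degrades BRD4 more potently even in VHL knockouts and so hides VHL's large contribution.

Now look at our knockout curves. With only CRBN available, the two molecules perform identically, so this pair is matched in these cells. Divide the epimer's wild-type half-maximal concentration by the parent's, just as you normally would, and report an eightfold contribution.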